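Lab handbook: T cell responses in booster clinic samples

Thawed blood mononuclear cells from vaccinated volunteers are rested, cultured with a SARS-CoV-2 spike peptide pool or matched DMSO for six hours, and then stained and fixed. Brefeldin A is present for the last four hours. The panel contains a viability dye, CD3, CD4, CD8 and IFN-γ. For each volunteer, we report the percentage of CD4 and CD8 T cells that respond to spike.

1. Gate live CD3+ singlets, then CD4 or CD8, then IFN-γ, to count the responders in each subset.
2. Check the culture time. By 24 hours, IFN-γ from true responders activates MAIT, γδ and NK cells, which must then be excluded because DMSO subtraction misses them. These cultures end at six hours, before that becomes a concern, so the ordinary gates stand.
3. Subtract the identically gated DMSO percentage to remove spontaneous background, and report the difference as the spike response.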